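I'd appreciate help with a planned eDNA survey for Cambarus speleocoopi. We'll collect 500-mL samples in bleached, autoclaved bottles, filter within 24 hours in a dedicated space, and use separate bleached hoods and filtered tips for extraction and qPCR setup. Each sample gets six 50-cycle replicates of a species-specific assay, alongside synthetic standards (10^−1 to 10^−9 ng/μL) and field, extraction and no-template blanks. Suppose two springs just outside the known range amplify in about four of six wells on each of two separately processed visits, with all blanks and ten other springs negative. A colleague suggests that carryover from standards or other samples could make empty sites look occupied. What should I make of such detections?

Your colleague has identified a potent source: at 0.1 ng/μL, a short synthetic standard holds roughly hundreds of millions of copies per microlitre, and 50 cycles can reveal just a few. The question is whether carryover could produce your particular pattern.

Stray standard or amplicon would land sporadically, or near its source on the plate, without regard to which spring a sample came from. Contaminated reagents would affect blanks and other samples too. Carryover during collection, filtering or extraction would need a positive source, and would have to get past your bleaching and separate workspaces while missing the corresponding blanks.

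Here, about 16 of 24 wells from two springs amplify, while ten other springs and every blank stay negative. Contamination would have to pick out those same two springs on two separately processed visits and spare everything else. That is very unlikely, whereas DNA in the spring water explains it readily. Four positives in six wells is also what dilute template gives: at an average of roughly one amplifiable copy per reaction, about a third of wells receive none by chance.

Treat these as real, repeatable, low-concentration detections of C. speleocoopi DNA. Report them as eDNA evidence that the species probably lives in the groundwater feeding both springs, just beyond its known range, and prioritize those springs and connected caves for trapping or visual searches.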